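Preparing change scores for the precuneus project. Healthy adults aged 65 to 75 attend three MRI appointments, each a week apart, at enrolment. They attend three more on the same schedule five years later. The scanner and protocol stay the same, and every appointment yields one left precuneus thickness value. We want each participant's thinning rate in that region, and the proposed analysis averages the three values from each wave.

Averaging brings little gain in reliability when it removes true slope variance along with error. That happens when regions with different thinning rates are merged into a whole-cortex mean. Here, all three values describe the same region over a fortnight, during which age-related thinning is negligible. Their average retains the real differences between participants, so use it as proposed.

1. Process all six scans together through the longitudinal pipeline. A common within-person template reduces processing variability.
2. Inspect every scan for motion and surface errors, applying the same criteria at both waves. An average can still be distorted by a failed reconstruction.
3. Average the three thickness values within each wave, and average their dates too. Separate appointments have largely independent positioning and day-to-day errors, so error variance should fall to about a third.
4. Subtract the baseline average from the follow-up average, divide by the baseline average and the elapsed years, and multiply by 100. This puts everyone on a scale of percent per year despite small differences in scheduling.
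5. Estimate single-scan error variance, E, as half the variance of percentage differences between scans a week apart. The error variance of a wave's average is then approximately E/3.
6. Obtain this region's slope variance, S, from comparable cohorts with four or more visits spread over more than four years, adjusted for nonlinear age trends, sex and scanner. Long series keep noise from dominating the estimate, and using several shows how uncertain it is.
7. Report reliability as S/(S + E/37.5). Two waves five years apart give a sum of squared time deviations of 12.5, and three scans per wave triple it. This assumes linear change and independent errors. Flag anyone with a rejected scan, since their rate will be somewhat less precise.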